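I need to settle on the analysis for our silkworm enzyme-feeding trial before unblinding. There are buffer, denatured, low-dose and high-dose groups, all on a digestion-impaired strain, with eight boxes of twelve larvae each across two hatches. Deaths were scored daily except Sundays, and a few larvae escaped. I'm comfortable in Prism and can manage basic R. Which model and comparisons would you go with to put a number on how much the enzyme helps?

I'd use a mixed-effects Cox model, with treatment as a fixed effect, box as a random effect and hatch as a stratum. Larvae sharing a box aren't independent, and Prism's standard survival tests ignore that. With R's coxme package, the call is:

coxme(Surv(day, dead) ~ treatment + strata(hatch) + (1|box), data = d)

Write down these decisions before unblinding:

1. Make high dose versus denatured the primary comparison, assuming their protein amounts match, because it isolates enzyme activity. Report the hazard ratio with its 95% confidence interval.
2. Treat low versus denatured and high versus low as secondary, with Holm correction, noting that they also differ in protein amount. Report denatured versus buffer as the effect of added protein, and don't pool them afterwards. Even a little accessible protein can help larvae that digest poorly, so denatured may fall between buffer and high dose, especially on leaves. That needn't mean a failed control if it assays inactive, but comparing high dose with buffer would then overstate catalysis.
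3. Choose one day, such as the usual start of spinning, and report the difference in Kaplan-Meier survival in percentage points. This is your most readable measure of benefit. Get its interval by bootstrapping whole boxes within treatment and hatch.
4. Censor escapees when last seen alive and survivors at the end of follow-up. Rerun with escapees counted as deaths to see whether the conclusion holds.
5. Record deaths on the day found. The Sunday gap affects all groups alike, and the default Efron method handles the resulting ties.
6. Check proportional hazards using cox.zph on the corresponding coxph fit. If the effect clearly changes over time, report the difference in restricted mean survival, meaning days of life gained up to your chosen day, again bootstrapping boxes.

If you'd rather stay in Prism, calculate each box's Kaplan-Meier survival at the chosen day and run a two-way ANOVA with treatment and hatch. That loses timing information but is defensible unless many boxes sit near 0 or 100%.

Give every box a unique ID across hatches, and run the whole script on dummy treatment labels before saving a dated copy. Plot each hatch separately too, so readers can see whether the benefit repeats.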